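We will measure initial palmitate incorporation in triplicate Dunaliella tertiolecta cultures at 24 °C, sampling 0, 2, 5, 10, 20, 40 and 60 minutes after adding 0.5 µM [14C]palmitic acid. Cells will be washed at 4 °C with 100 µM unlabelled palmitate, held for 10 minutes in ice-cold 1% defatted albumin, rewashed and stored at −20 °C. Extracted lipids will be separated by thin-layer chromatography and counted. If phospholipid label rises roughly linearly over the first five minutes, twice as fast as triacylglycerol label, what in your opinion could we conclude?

My first concern is that the washes last longer than the earliest pulses, so label already inside the cells could keep being esterified. Cooling from 24 °C to 0–4 °C should slow that roughly four- to tenfold, which alone would not make ten minutes negligible. But the external label is also being removed, diluted by a 200-fold excess of unlabelled palmitate and stripped by albumin. What remains available is mainly a small internal pool of free fatty acid and acyl-CoA. Since every sample gets the same treatment, its conversion should mostly add a similar offset, with the processed zero-time sample showing how much labelling handling alone produces. To create a twofold difference in slopes, that pool would have to be large, grow with pulse length and strongly favour phospholipid in the cold. I think that unlikely.

I also consider what the phospholipid count includes. Dunaliella is rich in galactolipids and the betaine lipid DGTS, which stay at the origin with phospholipids in a neutral-lipid solvent system. If I counted that origin, I would call it polar lipid, while resolved bands would justify the narrower name. This affects the description of the fraction and leaves its measured rate intact.

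I would conclude that, under these conditions, exogenous palmitate is initially incorporated into the phospholipid fraction about twice as fast as into triacylglycerol, consistent with cells favouring membrane lipid acylation over storage. The 0, 2 and 5 minute slopes are reasonable estimates of those initial rates. They describe the fate of added palmitate, including acyl exchange, and do not measure net synthesis of either lipid class.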